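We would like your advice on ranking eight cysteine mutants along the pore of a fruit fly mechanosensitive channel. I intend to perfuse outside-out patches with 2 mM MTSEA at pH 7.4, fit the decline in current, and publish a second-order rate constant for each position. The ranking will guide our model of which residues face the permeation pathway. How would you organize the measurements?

Most people would take 1/τ, the inverse time constant, and divide it by 2 mM. That yields a true second-order constant only if rate follows concentration. At one pore site in closed TRPV1, depleting charged MTSEA tenfold or more with alkali slows the reaction just twofold, in all likelihood because millimolar reagent nearly saturates it. If some of your sites saturate, their constants will come out too low and the ranking could change.

Give every mutant a second concentration, 0.1 mM, still at pH 7.4. Use newly dissolved reagent, correct for rundown with intervening blank sweeps, and assess current after rinsing.

For mutants that slow about twentyfold, your calculation stands. For those that fall well short, try a straight line of τ against reciprocal active concentration, letting the intercept float. The intercept estimates the shortest attainable τ. Rely on the line only if it anticipates the result at a third concentration, and otherwise dilute until rate becomes proportional. Enter 1/(τ × concentration) in your ranking only where it stays constant on dilution.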